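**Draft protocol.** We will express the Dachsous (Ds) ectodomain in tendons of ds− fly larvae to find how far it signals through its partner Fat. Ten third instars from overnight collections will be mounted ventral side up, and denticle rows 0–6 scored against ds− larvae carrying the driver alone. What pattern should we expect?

**Comments.** Only one group manufactures an extra protein. Any general consequence of doing so will be attributed to that protein's particular function. In fly clock cells, for instance, even unrelated proteins can shift activity between day and night, possibly by straining protein upkeep, while non-expressing parental controls make the shift look specific.

Your driver-only larvae have the same weakness. Expect clear repolarisation in certain rows touching the tendons, and weak changes in rows 0 and 6, suggesting a two-cell range. That may be one too many, since similar distant changes occur, for unknown reasons, without Fat, when Ds cannot signal. Amend the draft as follows.

1. Add ft− larvae with the identical driver and construct.
2. Add ft− larvae with driver alone, because the mutants' baselines differ.
3. Score each row per larva blind, as (anterior − posterior)/all denticles.
4. Calculate (expressing ds− minus its baseline) minus (expressing ft− minus its baseline), with a confidence interval, and count only excess shifts toward the source.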